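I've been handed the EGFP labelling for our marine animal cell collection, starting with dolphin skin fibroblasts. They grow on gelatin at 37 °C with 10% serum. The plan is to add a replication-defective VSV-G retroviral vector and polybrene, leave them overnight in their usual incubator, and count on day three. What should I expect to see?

These are unusual cells being infected under whatever conditions they happen to grow in, which makes me pause. A host's preferred surroundings can handicap an imported tool. Sea turtle fibroblasts, for instance, transduce poorly at their normal 26 °C and do better with one night at 37 °C, probably because the vector relies on enzymes adapted to mammals.

But that requires a gap between the culture's temperature and the vector's, and here there is none. Dolphins are mammals, and these cells already sit at the temperature to which I would move the turtle cells.

I expect green cells, in a proportion set by such things as titre and division rate, so I can't promise a percentage. There is no cold penalty to allow for. I'll infect them in their usual incubator, as written.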